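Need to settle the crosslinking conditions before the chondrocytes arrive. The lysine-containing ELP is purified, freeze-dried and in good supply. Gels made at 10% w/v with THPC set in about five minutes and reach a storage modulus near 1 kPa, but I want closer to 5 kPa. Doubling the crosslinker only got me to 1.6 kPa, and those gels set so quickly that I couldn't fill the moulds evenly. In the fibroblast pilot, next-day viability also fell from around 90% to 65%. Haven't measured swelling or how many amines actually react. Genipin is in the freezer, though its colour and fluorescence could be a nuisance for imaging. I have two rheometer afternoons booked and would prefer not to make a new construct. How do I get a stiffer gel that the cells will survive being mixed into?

I'll raise the ELP to 15 to 20% and keep THPC at its original absolute concentration initially, since extra crosslinker bought little stiffness and probably caused the toxicity. Mixing on ice and using chilled moulds should buy filling time.

On the first afternoon, I'll test 15% and 20% at 37°C, each with the original THPC concentration and 1.5 times that, using fresh stock and checking the pH. On the second, I'll measure the best two after overnight swelling in medium.

Before the chondrocytes arrive, I'll repeat the fibroblast pilot, adding cells last and changing the medium soon after setting.

If that falls short, I'll try four-arm PEG-NHS in amine-free buffer, though it also sets quickly. Genipin stays frozen, being slow for encapsulation and awkward for imaging.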